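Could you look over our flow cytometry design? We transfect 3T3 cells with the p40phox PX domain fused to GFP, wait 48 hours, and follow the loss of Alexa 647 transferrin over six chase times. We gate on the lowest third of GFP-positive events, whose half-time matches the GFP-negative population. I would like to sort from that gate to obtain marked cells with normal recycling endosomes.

Put the sorted cells under a confocal microscope before adopting that gate. PX ties up PI3P and, like a Vps34 inhibitor, can abolish the pericentriolar recycling compartment even at lower expression. Transferrin still exits on schedule, apparently straight from early endosomes, so your cytometer would miss the loss.

Replate negative, low and high fractions alongside cells expressing non-binding PX R57Q. Load transferrin for 45 minutes, stain Rab11a and γ-tubulin, and acquire stacks. Accept a gate only if centrosomal Rab11a clustering and transferrin overlap with Rab11a match the controls. Otherwise, work with probe-free cells.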